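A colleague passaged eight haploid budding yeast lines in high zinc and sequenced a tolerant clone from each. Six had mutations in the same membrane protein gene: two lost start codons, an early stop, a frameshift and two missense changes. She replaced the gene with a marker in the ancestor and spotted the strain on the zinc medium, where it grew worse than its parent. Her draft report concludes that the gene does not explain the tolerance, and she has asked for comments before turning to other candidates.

The gene should stay on the list, because none of the selected mutations has been tested. Start losses, early stops and frameshifts look like nulls, but may leave residual or altered function. A deletion often mimics such alleles, yet it can have the opposite phenotype. How often that happens is unknown.

The decisive experiment is to put the exact nucleotide changes into the ancestor at the native locus, leaving the remaining coding and regulatory sequence intact. She should build several, including a start loss and a missense change. Any marker must also go into the wild-type control at the same position.

She should then spot tenfold dilutions of the ancestor, reconstructions, evolved clones and deletion on the original zinc medium and on unstressed medium. Another metal or a zinc reporter cannot substitute, since strains can agree there and still diverge under selection.

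A reconstruction that matches its evolved clone shows that the allele is sufficient, however poorly the deletion grows. If it falls short, she should backcross the clone to find other contributors.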